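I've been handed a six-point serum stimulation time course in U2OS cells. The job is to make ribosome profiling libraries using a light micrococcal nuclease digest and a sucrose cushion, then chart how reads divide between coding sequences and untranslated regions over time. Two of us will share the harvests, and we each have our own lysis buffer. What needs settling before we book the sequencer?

We need one buffer, because salt is part of the digest. With light digestion, 350 mM gives a larger 3′UTR share than 100 mM, up to roughly a fifth of mRNA reads, and heavier digestion lowers it. Extra salt won't wash that signal away, and mixing buffers could fake a time trend. Labs differ on this, so I'll first split spare cells into light digests at both salts and a heavy digest at 350 mM, each in duplicate. Then I'll fix salt, detergent, dose and digestion time for all six points.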